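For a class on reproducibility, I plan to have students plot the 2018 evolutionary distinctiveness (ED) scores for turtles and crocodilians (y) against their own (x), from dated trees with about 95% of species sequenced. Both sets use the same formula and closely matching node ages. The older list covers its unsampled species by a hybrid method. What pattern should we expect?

Dating is the usual worry, but your node ages match. More telling is that some old values are predictions, and expectations established on one class can fail in another. HIV antibodies, for instance, can give too gloomy a forecast of whether macaques will reject other antibodies, possibly because they are exceptionally mutated.

The hybrid averages almost no error on randomly removed species, but truly unsampled ones may differ. In this clade, expect tree-derived scores near the 1:1 line and possibly many imputed ones above it. Pooled, these could persuade students that sparse sampling inflated everything.

Keep the two kinds apart, and since labs' results are mixed, have the class test for a difference. Add the remaining species within their genera or families, take median ED across complete trees, colour points by the old score's origin, and report median log(old/new) for each colour.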